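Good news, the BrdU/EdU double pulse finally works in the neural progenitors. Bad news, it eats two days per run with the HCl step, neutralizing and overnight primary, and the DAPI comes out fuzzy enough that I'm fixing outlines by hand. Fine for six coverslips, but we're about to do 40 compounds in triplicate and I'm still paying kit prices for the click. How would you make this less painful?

I'd replace the HCl with DNase I, move to 96-well imaging plates and make your own click mix. Dropping the acid removes neutralization and should restore nuclei you can segment automatically.

Fix in 4% formaldehyde for 15 minutes and permeabilize in 0.5% Triton for 20. Click for 30 minutes in PBS with 2 mM copper sulfate, 2 to 5 µM fluorescent azide and 10 mM fresh sodium ascorbate, added last. At 50 µL per well, a milligram of azide covers thousands of wells.

Wash well, then digest for 30 to 45 minutes at 37 °C in DNase buffer containing magnesium and calcium. Try 10, 30 and 100 U/mL, since overdigestion also weakens DAPI. Block, then give the primary two hours at room temperature and the secondary 45 minutes with DAPI. That fits in one day. Use clone MoBU-1, because many BrdU antibodies also recognize EdU.

Before screening, run one pilot against your HCl protocol, including EdU-only and BrdU-only wells. Your 120 wells plus controls will fit on three plates with the edges unused, one replicate per plate.

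If DNase disappoints, keep the acid and try StarDist or Cellpose for the outlines. And if you only need to know which compounds change proliferation, screen with EdU alone and save the double pulse for the hits.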